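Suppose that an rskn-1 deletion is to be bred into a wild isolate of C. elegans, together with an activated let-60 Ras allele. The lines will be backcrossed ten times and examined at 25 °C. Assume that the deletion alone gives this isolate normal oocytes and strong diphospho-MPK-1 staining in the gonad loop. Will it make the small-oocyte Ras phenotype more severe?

Begin by asking how far the evidence lies from the thing predicted. Here an intermediate state is being used to forecast a finished product. Whenever further requirements intervene, the intermediate can look excellent although the product falls short. Stem cells thawed in hydrogels, for example, may pass a next-day viability test and later stop growing, probably because injury from rapid cooling emerges slowly.

The loop stain is the equivalent of that next-day test. Taken alone, it would exaggerate the signal governing oocyte growth. A milder double mutant might then be credited to a modifier in the wild isolate, prompting a needless mapping project.

Extra loop staining does not demonstrate a hyperactive pathway. In the laboratory strain, rskn-1 loss produces it while suppressing activated Ras and enhancing weak mpk-1. The small oocytes are attributed to early pachytene activation instead. Suspect suppression in the isolate, therefore, but test it, since the evidence rests on one allele, and findings for another regulator, lip-1, differ even between laboratories. Score early pachytene, midpachytene, loop and proximal oocytes separately. Then compare oocyte size with and without the deletion in both sensitized backgrounds, at 20 and 25 °C.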